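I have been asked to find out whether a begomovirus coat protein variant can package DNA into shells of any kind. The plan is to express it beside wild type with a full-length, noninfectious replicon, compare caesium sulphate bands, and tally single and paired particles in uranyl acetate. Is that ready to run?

I would be tallying by appearance, which lumps together things of different origin. Gas detectors mapping radioactive grains have that trouble, since dust and air pockets also make hotspots, probably by electrical discharge.

Here the confusion would be between true geminates, with their straight, full-width junction, and doubles, which are two adjacent isometric shells. Given full-length DNA, a protein with a broken geminate interface can make abundant doubles and band normally. Some of my pairs may well be doubles.

But I am asked about shells of any kind. Singles, doubles and geminates all qualify, and normal banding supports packaging whichever is present. Reclassifying every pair could not change my answer. I'll run the plan as written and report single and paired particles.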